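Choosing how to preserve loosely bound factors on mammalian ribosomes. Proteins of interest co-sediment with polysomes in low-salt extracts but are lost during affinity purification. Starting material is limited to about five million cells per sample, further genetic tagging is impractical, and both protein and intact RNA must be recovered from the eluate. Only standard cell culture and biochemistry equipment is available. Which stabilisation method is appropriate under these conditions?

Mild formaldehyde crosslinking of intact cells is the best fit. It traps factors before dilution and washing, needs no tag or special equipment, and reverses well enough to recover both protein and RNA.

1. Start with 0.1% methanol-free formaldehyde in PBS for 10 minutes at room temperature. Compare 0.03%, 0.3% and untreated cells in a pilot, since overfixation reduces yield.
2. Quench with 125 to 250 mM glycine for 5 minutes and wash cold.
3. Lyse in about 300 µL of 20 mM HEPES, 100 mM KCl, 5 mM magnesium chloride and 0.5% NP-40, with 100 µg/mL cycloheximide and RNase and protease inhibitors.
4. Purify with brief washes alongside a control pulldown, then split the eluate.
5. For protein, heat in SDS buffer at 95 °C for 20 minutes. For RNA, digest with proteinase K in SDS and EDTA at 55 °C for an hour, then extract with acid phenol.

Use the lowest dose that retains your factors and preserves sharp 28S and 18S bands.

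DSP is the better alternative if RNA quality suffers, because it targets proteins and is cleaved by DTT at 37 °C. The usual 0.5 mM or more may make ribosome-associated proteins insoluble, so also test 0.5 to 100 µM, checking both factor retention and losses to the pellet. Rapid native purification in your low-salt buffer may suffice if salt alone causes the loss. UV crosslinking is inefficient and captures only direct RNA contacts, so it suits this input poorly.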